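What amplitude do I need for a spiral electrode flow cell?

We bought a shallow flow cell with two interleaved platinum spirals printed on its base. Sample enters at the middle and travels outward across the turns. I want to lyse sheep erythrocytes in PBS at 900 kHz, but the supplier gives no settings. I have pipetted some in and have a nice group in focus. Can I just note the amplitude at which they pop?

Connect a pump first. Your spirals are planar electrodes, so negative dielectrophoresis will park resting cells along the weak-field midline of each track. They can survive there at amplitudes that lyse cells travelling across the edges.

Under steady flow, start high, wait several transit times, and compare outlet with inlet. Reduce by about 1 V per run, cooling in between. Your threshold is the lowest setting at which cells enter but neither emerge nor accumulate. Repeat for each flow rate, since faster flow needs more voltage, and keep the outlet well below 50 °C.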